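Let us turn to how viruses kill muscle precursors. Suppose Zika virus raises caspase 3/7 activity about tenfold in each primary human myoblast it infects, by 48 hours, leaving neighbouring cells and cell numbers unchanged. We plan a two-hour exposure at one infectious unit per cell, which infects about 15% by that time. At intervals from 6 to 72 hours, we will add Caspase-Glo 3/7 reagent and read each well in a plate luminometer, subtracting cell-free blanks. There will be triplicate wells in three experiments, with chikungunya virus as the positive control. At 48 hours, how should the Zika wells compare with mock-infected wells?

We should find that the Zika wells give a little over twice the luminescence of the mock-infected wells at 48 hours.

The luminometer sums light from the whole well, so we might wonder whether the uninfected majority will hide the response. We can check by setting the activity of a mock-infected cell to 1. The uninfected 85% contribute 0.85, and the infected 15%, at ten times that activity, contribute 1.5. Because cell numbers are unchanged and we have subtracted the blanks, the total is about 2.35 times the mock value. Replicate wells in this assay typically differ by roughly 10 to 20%, so triplicates in three experiments should resolve that increase comfortably. Dilution would become troublesome if only 1 or 2% of cells were infected, or if each responded only weakly, and neither is the case here.

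We therefore expect a clear rise of roughly 2.4-fold, which is how a tenfold response in about one cell in seven appears when averaged across a well.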